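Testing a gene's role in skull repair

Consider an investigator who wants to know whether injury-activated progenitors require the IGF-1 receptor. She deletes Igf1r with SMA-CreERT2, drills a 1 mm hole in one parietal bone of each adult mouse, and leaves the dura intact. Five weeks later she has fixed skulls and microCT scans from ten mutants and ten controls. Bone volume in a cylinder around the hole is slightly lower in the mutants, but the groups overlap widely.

Such overlap is expected even if the receptor matters greatly. Repair bone arises at three sites: roughly 60% on the dural surface, 30% at the leading edge and 10% on the outer surface. Her driver reaches the last two but few dural cells.

Overall loss equals the sum of each site's share multiplied by its fractional loss. Halving both targeted sites gives 0.3 × 0.5 + 0.1 × 0.5 = 20%. If old bone supplies 70% of the measured bone volume, the scan changes by just 6%. Restricting analysis to the hole would discard surface growth.

She should therefore measure each site separately. First she maps recombination in injured reporters on the deletion tamoxifen schedule and designates the labeled sites as primary. She then stains decalcified central sagittal sections with H&E, including a fixed flank of at least 0.5 mm. Distinguishing new bone by its cement line, staining and collagen alignment, she traces the three areas, averages each per animal and compares genotypes site by site.

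Losses should follow the label. Unchanged dural bone cannot reveal whether dural cells need the receptor, since most still have it.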